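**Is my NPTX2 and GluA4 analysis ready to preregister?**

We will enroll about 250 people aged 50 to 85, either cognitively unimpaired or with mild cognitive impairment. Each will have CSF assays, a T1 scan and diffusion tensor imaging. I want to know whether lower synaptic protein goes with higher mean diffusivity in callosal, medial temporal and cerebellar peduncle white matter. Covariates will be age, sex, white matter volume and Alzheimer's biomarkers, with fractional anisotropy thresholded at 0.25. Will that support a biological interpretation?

**Best answer:** You also need ventricular volume. Expect most of these associations to weaken and lose significance when it goes in, with GluA4 holding up in medial temporal white matter and the cerebellar peduncles. Your threshold and covariates will not uncover that.

Preregister paired models. Build V as the standardized residual of total ventricular volume regressed on intracranial volume. Run your planned regression, then add V without changing the sample. Compare the protein coefficients and their confidence intervals, since a lost p-value can simply mean imprecision. For clear initial associations, calculate attenuation as 1 − (adjusted coefficient / original coefficient).

Is the adjusted estimate guaranteed to be the right one? No. If large ventricles dilute protein and contaminate voxels, adjustment removes an artifact. If neurodegeneration drives everything, it removes real signal. Neither account is established, and these fits cannot choose between them. A surviving association could also still involve CSF outside the ventricles.

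Commit to reporting both fits. Say an association remains when its adjusted interval excludes zero, and call it inseparable from ventricular enlargement when it shrinks and the interval includes zero.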